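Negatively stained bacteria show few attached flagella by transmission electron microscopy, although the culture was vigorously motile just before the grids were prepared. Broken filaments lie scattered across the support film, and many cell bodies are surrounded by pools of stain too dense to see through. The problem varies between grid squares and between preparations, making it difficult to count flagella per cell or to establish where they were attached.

Most likely the flagella are shearing off during preparation, and the stain is pooling because of too many cells, medium residue and uneven wetting.

Skip centrifuging and vortexing. Use a young culture, or let cells swim from fresh plate growth into a drop of buffer, and transfer with a cut tip. Aim for an OD600 of about 0.2 to 0.5. If the filaments are fragile, fix first in 1 to 2% glutaraldehyde for 10 minutes.

Glow discharge carbon-coated grids for about 30 seconds just before use. Float each on a sample drop for 2 to 5 minutes, touch it to two drops of water, then stain with 0.5 to 1% uranyl acetate for 10 to 20 seconds. Washing matters because phosphate precipitates uranyl salts. Wick from the edge, leaving only a thin film. If bodies remain too dark, halve the stain concentration or try 1% phosphotungstate at pH 7 on fixed cells.

To locate the damage, check motility in the final suspension and compare fixed and unfixed grids. Lost swimming implicates handling, whereas swimming cells that retain flagella only when fixed implicate the grid steps.

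Count isolated cells across several squares and independent cultures, scoring only filaments traceable to the body. If breakage persists, a wet-mount Ryu stain gives an independent check of number and position.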